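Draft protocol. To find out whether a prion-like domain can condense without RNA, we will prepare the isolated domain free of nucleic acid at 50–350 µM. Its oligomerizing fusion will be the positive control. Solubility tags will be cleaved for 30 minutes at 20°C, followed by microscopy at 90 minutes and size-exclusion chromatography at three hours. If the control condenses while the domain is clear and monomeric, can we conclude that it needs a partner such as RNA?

Comments. The protocol gives a weak candidate only as long as a strong control needs. Wherever that is done, anything with a long lag gets listed as inactive. Cancer lines exposed to an inhibitor of the enzyme MTAP can look resistant at six days, beside a responding control, and prove highly sensitive at twelve.

Your fusion likewise shows that the reagents work, but says nothing about how long the lone domain takes. You could end up proposing an RNA requirement that doesn't exist.

Weakly interacting prion-like proteins can stay clear for 10–12 hours after complete cleavage before separating, probably because nucleation is slow. They can look monomeric for most of that wait, so neither of your early observations excludes condensation at these concentrations. Please revise as follows.

1. Seal the imaging chambers directly after adding protease, and keep them at 20°C.
2. Score the domain and control together, at 12 hours or later.
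3. Image again at 24 hours, checking that any objects are round droplets, and continue if more wells are turning positive.
4. If the domain stays clear, state the concentration range, buffer, temperature and duration with that result.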